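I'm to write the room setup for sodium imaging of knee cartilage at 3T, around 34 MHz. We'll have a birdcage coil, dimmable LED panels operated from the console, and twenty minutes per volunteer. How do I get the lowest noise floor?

I'd be inclined to select "off" and call that my baseline, but that treats a setting as an absence. Suppressed things often keep working a little, and delicate measurements pick it up. One chloride channel mutant has a slow gate that supposedly stays open, yet it shuts often enough to bias the estimated opening rate.

My equivalent would be drivers still running behind dark panels. They probably explain lighting noise in 7T deuterium work. At my frequency I can only suspect it, but I'd lose SNR and blame the coil.

My reference must therefore be the lighting isolated at its breaker, since toggling the lamps can't expose noise common to both settings. I'll ask facilities to locate it and confirm that it's safe to switch. Then I'll repeat phantom noise scans lit, console-off and breaker-off. Unless the last two agree, isolation goes into the setup.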